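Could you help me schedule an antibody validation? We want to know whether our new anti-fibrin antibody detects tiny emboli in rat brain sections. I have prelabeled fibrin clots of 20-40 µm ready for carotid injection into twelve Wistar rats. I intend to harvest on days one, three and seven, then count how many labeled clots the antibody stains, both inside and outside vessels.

Move your harvest into the first hours. Clots this small can disappear from rat vessels and brain tissue by day one, despite lasting days in mice, leaving your antibody without targets. That rests on sparse evidence, so try your batch immediately after injection and at 1, 3, 6 and 24 hours, then choose a time with plentiful clots. Mix in a low, counted dose of contrasting polystyrene microspheres, and drop rats with few or none as failed injections. Use those durable spheres for following vessel exit over days, though they cannot validate fibrin staining.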